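A fungal geneticist naturally assumes that colonies carrying both parents' drug resistances tally the cells that fused. They actually tally cells that fused and then grew. Certain mutants fuse normally under the microscope but leave few colonies, probably because the fused cells stall or die.

A fly geneticist may likewise count fluorescent neurons to measure recombination. But a reporter sitting inside a native gene can remain dark in one cell type while shining in others, possibly because it is silenced there. Both tallies depend on a further event that the process of interest does not guarantee.

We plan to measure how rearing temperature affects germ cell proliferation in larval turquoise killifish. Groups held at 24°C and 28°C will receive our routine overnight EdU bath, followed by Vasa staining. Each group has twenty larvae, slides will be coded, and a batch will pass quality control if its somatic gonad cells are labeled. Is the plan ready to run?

It needs a pilot first. The further event here is getting waterborne EdU into germ cell DNA, which stands where colony growth and reporter expression stood. Passing a batch on its soma resembles trusting dark neurons because other neurons glow. If germ cells alone fail to label, proliferation will be underestimated and a temperature effect could disappear.

This can happen in zebrafish aged 8–13 days, where dividing germ cells may be wholly negative among well-labeled neighbors. The explanation is unsettled and laboratories disagree, so in killifish it is a possibility to test.

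Choose an age at which counts show wild-type germ cells increasing. Give some larvae the bath, and stain siblings for Vasa and phospho-histone H3, which cells make themselves. Use tyramide detection, titrated against a no-primary control, and include nucleus-wide staining in the score. Keep EdU only if it labels those multiplying germ cells. Otherwise use the histone index, supported by counts.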